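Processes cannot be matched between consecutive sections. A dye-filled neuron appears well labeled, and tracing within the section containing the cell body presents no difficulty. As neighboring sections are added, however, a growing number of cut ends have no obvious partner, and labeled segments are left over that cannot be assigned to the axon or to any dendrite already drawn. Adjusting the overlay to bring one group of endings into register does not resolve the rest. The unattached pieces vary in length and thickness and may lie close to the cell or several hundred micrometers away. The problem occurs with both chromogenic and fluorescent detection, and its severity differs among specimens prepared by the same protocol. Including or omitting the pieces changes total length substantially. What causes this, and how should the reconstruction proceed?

The likeliest cause is uneven section distortion, compounded by tissue loss at cut surfaces.

1. Check order and orientation first. A flipped, swapped or missing section disrupts vessel matches too.
2. Align locally using vessels, matching endings on facing surfaces by direction and caliber. If clusters match separately, distortion is responsible.
3. Check each fragment's depth. Endings at surfaces suggest lost tissue, while fading mid-section suggests poor reagent penetration.
4. Follow thick leftovers toward their source to exclude a second filled cell.

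Trace every piece, working outward from the soma, and splice only unambiguous matches. Report connected length and length including plausible fragments separately, corrected for Z shrinkage. Next time, use thicker sections or clear the unsectioned slice, and mount with spacers.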